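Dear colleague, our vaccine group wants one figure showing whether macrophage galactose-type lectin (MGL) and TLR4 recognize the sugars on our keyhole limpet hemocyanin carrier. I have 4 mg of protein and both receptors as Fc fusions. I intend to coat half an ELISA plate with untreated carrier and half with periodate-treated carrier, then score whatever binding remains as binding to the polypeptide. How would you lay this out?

The customary two-way comparison assumes that periodate leaves bare protein, but it leaves a chemically modified ligand. On plates coated with your hemocyanin, oxidation reduces TLR4 binding yet lifts MGL binding from low to substantial. Your scoring would call MGL glycan-independent without justification.

Add a PNGase F digest. It retains some sugar too, but shows which changes are peculiar to oxidation: expect TLR4 binding to fall and MGL to stay near native. Divide your plate among native, oxidized and digested carrier at one coating concentration, and probe each with both receptors.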